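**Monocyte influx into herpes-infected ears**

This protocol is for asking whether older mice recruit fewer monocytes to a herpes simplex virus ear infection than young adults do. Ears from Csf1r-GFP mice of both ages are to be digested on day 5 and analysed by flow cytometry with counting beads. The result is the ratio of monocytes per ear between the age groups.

1. Include Ly6C and Ly6G (1A8) in every stain. On day 5 of this infection, the GFP+CD11b+ gate also contains Ly6C+Ly6G+ cells, so its total overstates monocyte numbers.
2. Select live CD11b+ singlets without CD19, CD90 or NK1.1 to remove lymphocytes.
3. Count Ly6C+Ly6G- and Ly6C+Ly6G+ cells separately, because an age difference in either would move a pooled count.
4. List the Ly6G+ cells by their markers, since staining does not establish ancestry.
5. Calculate the old-to-young monocyte ratio from the Ly6C+Ly6G- counts alone.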